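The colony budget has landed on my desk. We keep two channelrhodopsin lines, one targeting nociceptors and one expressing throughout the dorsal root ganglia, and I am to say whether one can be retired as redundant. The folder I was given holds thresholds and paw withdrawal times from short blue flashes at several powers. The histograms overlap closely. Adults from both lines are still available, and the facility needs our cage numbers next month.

Retiring a line assumes that the two behave alike, and these files support that only for sudden light. Flashes make afferents fire together, which can conceal differences that emerge when intensity builds gradually. Before anyone stops breeding, I want a ramp comparison.

1. I will clamp the source and hold the spot size constant, because a handheld beam wavers during long exposures.
2. I will remeasure 50% thresholds, working up from dim light through five intensities with five 100 ms pulses apiece. Three pulses at each of several steps above threshold will follow.
3. I will make intensity climb linearly from zero to a maximum over 15 s, stopping at withdrawal. Both lines get the same maximum, piloted to make the quicker line respond in roughly 1–2 s.
4. I will record seven or more complete ramp trials per animal, counterbalancing them with pulses and resting it at least two minutes between trials. The rest and pilot timing are rules of thumb. During rests I will film guarding and licking, since a delayed response may still be painful.
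5. I will draw cumulative latency curves by waveform, with animals identified, and report the share and timing of fast and slow pulse responses, divided at the trough around 75 ms.
6. Most importantly, I will compare ramp medians and within-animal SD/mean, with each mouse counting once. An erratic line cannot substitute for a steady one even if their medians agree. Trials without withdrawal stay in as censored at the cutoff, and I will report how often they occur.

Before trusting a difference, I will look for trends over trials, paws leaving the beam, and heat responses in opsin-negative littermates given all 15 s. If it survives, I will recommend keeping both lines, though desensitization of the opsin clouds its cause. Support for this approach is narrow, and our lines may match under ramps too, which would strengthen the case for retiring one.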